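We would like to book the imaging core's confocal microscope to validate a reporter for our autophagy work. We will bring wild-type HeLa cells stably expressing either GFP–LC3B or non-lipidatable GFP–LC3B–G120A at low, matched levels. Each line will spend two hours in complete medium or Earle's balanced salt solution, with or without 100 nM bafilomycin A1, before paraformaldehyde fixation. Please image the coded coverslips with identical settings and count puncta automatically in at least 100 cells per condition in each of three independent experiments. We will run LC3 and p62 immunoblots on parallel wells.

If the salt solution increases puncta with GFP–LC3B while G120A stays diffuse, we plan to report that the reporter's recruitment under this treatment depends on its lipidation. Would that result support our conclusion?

The G120A mutant lacks the glycine through which LC3B is joined to phosphatidylethanolamine, so your comparison removes the very step your conclusion names. What I need to consider is whether anything else could give puncta in one line and none in the other.

My first thought is aggregation, since GFP–LC3B can enter p62 bodies without being lipidated. But G120A should enter those too. With low, matched expression and a mutant that stays diffuse in the same salt solution, that explanation becomes very unlikely. The same comparison argues against puncta created by fixation or by cells shrinking during starvation.

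Could we simply miss mutant puncta against the diffuse background? A confocal spot samples a fraction of a femtolitre, which at a reporter concentration of a few hundred nanomolar holds some tens of molecules. An autophagosome carrying hundreds should stand well above that, so I would expect to see comparable recruitment in either line. Two hours is also ample, given that autophagosomes form in about ten minutes.

Counting noise seems small as well. If cells differ by five to ten puncta, averaging 100 gives an uncertainty of one punctum or less, whereas I would expect starvation to add several or more. Variation between days will probably be larger, and your three independent experiments will show it. Coding and automatic counting leave little room for us to favour either line.

I also wonder whether extra puncta might reflect slower clearance rather than faster formation. That matters for a claim about autophagic flux, which your bafilomycin conditions and immunoblots will help you judge, but the puncta would depend on lipidation either way. Likewise, LC3B can be lipidated onto single membranes, yet your wording does not require every punctum to be an autophagosome. And if the mutant line had simply failed to respond to starvation, its endogenous LC3 and p62 should reveal that on the blots you already plan.

So yes, I am confident that this result would support your conclusion as worded. I would go ahead with the booking and image the coverslips as you describe.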